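Anyone loading RNA into vesicles held on beads would assume that whatever survives washing and nuclease is inside the vesicles. From my reading, the beads themselves take up RNA, and some of it withstands both treatments, so cargo reads high. The wider point I take is that measuring a holder along with its contents includes whatever has clung to the holder.

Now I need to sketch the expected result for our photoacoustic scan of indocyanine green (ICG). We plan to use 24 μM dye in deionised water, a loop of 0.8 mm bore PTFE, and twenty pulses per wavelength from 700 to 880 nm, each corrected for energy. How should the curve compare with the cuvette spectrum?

The scanner will see the holder too, and a bore this fine has a great deal of wall for so little solute. For beads I can read PTFE, and for stray RNA, adsorbed dye. One difference is that the RNA simply adds signal, whereas ICG changes colour, apparently by aggregating. I couldn't have deduced the direction, and energy correction won't undo it.

My sketch will show wall-bound ICG: a hollow ring, a peak moved from 780 to roughly 800 nm, and two bands of more similar height. I can't assume that blocking, which helps the beads, would work here, so I'll concentrate on diagnosis. I'll add matching tubes of water, copper sulfate and nickel sulfate, with the salts at the dye's peak absorbance, and view the cross-sections first. Filled sulfate discs, and a correct nickel spectrum after calibration on copper, would place the dye's discrepancy in the tube.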